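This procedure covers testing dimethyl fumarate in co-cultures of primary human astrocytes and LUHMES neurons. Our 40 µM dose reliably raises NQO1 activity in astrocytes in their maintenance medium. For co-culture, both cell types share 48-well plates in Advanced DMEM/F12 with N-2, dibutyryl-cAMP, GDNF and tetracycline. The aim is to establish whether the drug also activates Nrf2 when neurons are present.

Test Neurobasal/B-27 before committing to this medium. Advanced DMEM/F12 can raise astrocytic Nrf2 activity until the drug adds roughly nothing over vehicle.

1. Plate astrocytes alone in maintenance medium, co-culture medium and Neurobasal/B-27. Vary the base, because the rise needs no neurons, cAMP or GDNF.
2. Measure NQO1 after 30 hours with drug or vehicle. Compare vehicles across media, because matched controls hide a raised baseline.
3. Choose a medium that keeps baseline near the maintenance value and preserves induction. Replicates cannot overcome a ceiling.
4. Confirm differentiation and induction in co-culture, because support for Neurobasal/B-27 is limited to astrocytes alone.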